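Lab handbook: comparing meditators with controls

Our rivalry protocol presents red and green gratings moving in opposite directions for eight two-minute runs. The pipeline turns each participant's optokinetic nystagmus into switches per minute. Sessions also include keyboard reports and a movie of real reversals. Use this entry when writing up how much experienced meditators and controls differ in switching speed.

1. Plot pipeline rates against keyboard rates, because high correlation can conceal overcounted slow switchers and undercounted fast ones.
2. Fit each group's slope h and intercept f. Proportional misses plus constant false alarms would produce this line, even without preferential loss of short percepts.
3. Confirm with the movie, since keyboard noise also flattens slopes and evidence for this model is sparse.
4. Report (rate − f)/h beside raw rates, pooling coefficients only if errors match. With comparable data quality, the raw group gap is probably too small.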